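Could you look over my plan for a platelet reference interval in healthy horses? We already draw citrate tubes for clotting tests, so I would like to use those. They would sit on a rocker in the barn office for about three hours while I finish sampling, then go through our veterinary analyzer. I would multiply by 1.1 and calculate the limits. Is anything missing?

Change the wait on the rocker first. In human citrate blood, three hours of gentle rotation clumps platelets and lowers the count by about 30%, while EDTA counts hardly move. Your multiplier only undoes dilution. Horse blood on a rocker may lose more or less, and any such loss would drag your reference limits down.

Add an EDTA tube for horses whose platelets do not clump in it. If the interval must be for citrate, keep those tubes upright and motionless, invert only at collection and before analysis, and count straight away. Even undisturbed human citrate blood loses about 15% in three hours.

Before allowing any delay, draw paired tubes from about ten horses and count them at once. Rock one of each pair, stand the other, and recount at three hours. Accept only handling that averages within about 4.5% of the fresh counts. If rocking fails, drop it, and if standing fails too, shorten the wait.

Redraw any horse with a low result from a rocked tube, and build the interval from promptly counted samples until a delay has passed that check.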